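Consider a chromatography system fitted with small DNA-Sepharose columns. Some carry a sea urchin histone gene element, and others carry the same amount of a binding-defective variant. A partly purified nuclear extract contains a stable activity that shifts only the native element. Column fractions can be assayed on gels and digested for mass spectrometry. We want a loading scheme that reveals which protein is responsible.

Suppose native columns retain a fraction w of the factor, variant columns a smaller fraction m, and both a fraction b of some contaminant. Parallel runs give factor enrichment of only w/m, amid abundant background.

Now load each flow-through onto a fresh column of the opposite type, and elute those. Variant-then-native yields (1−m)w, while native-then-variant yields (1−w)m. As w approaches one, the control's factor vanishes. Contaminant recovery becomes b(1−b), suppressing the stickiest proteins in both.

This model is idealized and practical evidence is sparse, so assay both flow-throughs to confirm high w and low m.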